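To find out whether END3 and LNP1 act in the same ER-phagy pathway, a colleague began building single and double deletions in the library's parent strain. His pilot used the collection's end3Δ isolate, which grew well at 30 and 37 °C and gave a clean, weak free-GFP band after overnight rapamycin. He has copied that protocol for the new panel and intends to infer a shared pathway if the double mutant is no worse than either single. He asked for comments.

Growth at 37 °C is the warning, because end3 nulls should be temperature sensitive. The pilot strain is probably suppressed. Expect both new strains lacking END3 to die extensively overnight, so that equally poor cleavage could masquerade as a shared pathway.

Suppression is only an inference. Spot the fresh, collection and parental strains at 25 and 37 °C, and count dead cells after three and 16 hours of rapamycin. Keep the protocol only if the fresh strains survive.

Meanwhile, build End3 and Pan1 degrons together in LNP1 and lnp1Δ cells. Give 250 µM auxin for 90 minutes, verify depletion, and add 200 ng/mL rapamycin. Because prolonged depletion can also kill, score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours. Include vehicle and auxin-treated untagged controls, and expect wild-type overlap to roughly triple.

This addresses an early step only. For epistasis in degradation, combine lnp1Δ with the milder myo5Δ, check survival and bulk autophagy, and compare free GFP as a fraction of total GFP. The single mutants must leave room for a further decrease.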